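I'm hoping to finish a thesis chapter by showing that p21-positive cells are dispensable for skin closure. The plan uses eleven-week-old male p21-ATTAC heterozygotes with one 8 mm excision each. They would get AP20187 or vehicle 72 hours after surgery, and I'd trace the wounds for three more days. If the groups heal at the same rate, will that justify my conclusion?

Move the injection to 3 hours before surgery and verify depletion before calling these cells dispensable. Your present plan is likely to give a null even if they contribute. In young adult males, treatment at 72 hours leaves closure without significant change through day 6. A single preoperative dose slows early closure in homozygotes, although heterozygotes show no significant slowing. The picture varies between laboratories, so test it in your colony.

Use 2 mg/kg intraperitoneally against vehicle, and trace the wounds at surgery and on each of the next three days. Add homozygotes if available, testing whether the drug effect differs by genotype. Collect wounds from a separate cohort of full size 24 hours after dosing, and count p21-stained cells in dermis and epidermis separately.

Even with depletion, surviving cells or small groups could account for matching curves, so report the effect with its confidence interval. Stay with heterozygotes if their dermal loss is clear and similar to that of any homozygotes. If it is poor, try homozygotes, and build the chapter on them if they deplete clearly more.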